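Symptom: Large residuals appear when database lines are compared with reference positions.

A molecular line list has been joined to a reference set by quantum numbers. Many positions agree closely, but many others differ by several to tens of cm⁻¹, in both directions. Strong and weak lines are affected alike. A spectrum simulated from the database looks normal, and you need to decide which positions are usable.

Possible cause: Wrong P/Q/R letters give wrong upper J values, so the join compares different transitions. Clipping the outliers would discard good positions.

Remedy: Inspect raw records to exclude a parsing mistake, then locate the parent list from the reference codes. Rematch without branch, upper J or upper parity. Require identical lower states, positions within 0.005 cm⁻¹ and intensities within a factor of two at the same temperature and abundance. Vary these limits to confirm that the pairs are unique and stable.

For each conflict, find which allowed trusted level with J′ = J″ or J″ ± 1 equals E″ + ν. This also works without the parent list. Save corrected branches and parities beside the originals, and repeat the join with no wavenumber window.

Confirmation: Plot absolute residuals on a logarithmic axis against wavenumber, before and after. Label errors should disappear at all intensities. Remaining deviations may belong to purely calculated positions, which should stay out of empirical averages.

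How common this fault is across databases is unknown. If few labels conflict, look elsewhere.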